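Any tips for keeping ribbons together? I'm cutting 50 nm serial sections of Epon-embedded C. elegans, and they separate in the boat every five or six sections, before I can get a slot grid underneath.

Glue is usually the quickest fix, together with a clean trim.

1. Retrim the leading and trailing edges smooth and parallel, ideally with a diamond trimmer, keeping the face wider than it is tall.
2. Dab contact cement, diluted roughly 1:3 in xylene, onto the leading side of the block. Keep it off the face and let it dry for 15 to 30 minutes.
3. Align that edge with the knife, keep the water slightly concave, and cut without pausing at about 0.8 mm/s, shielded from draughts.
4. Steer with an eyelash and raise a submerged, coated slot grid at an angle.

If ribbons still break, collect the short runs with a loop and record their order. Test on empty resin before reaching the worm.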